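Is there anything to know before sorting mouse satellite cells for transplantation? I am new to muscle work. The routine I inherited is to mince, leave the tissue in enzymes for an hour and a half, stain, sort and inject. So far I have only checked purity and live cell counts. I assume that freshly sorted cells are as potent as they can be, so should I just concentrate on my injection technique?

Start with the digest, because even uncultured cells have been stressed by it. It turns on p38 and JNK, which reduces survival and engraftment however pure the sort looks. Keep 10 µM SB202190 plus 2.5 µM SP600125 in your solutions right through to the collection tube, using one-tenth strength for dissection buffer and washes. Replace the long incubation with two 20-minute rounds at 37 °C. Between rounds, move the liberated cells into ice-cold buffer containing both drugs, and give fresh enzymes only to the remaining chunks.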